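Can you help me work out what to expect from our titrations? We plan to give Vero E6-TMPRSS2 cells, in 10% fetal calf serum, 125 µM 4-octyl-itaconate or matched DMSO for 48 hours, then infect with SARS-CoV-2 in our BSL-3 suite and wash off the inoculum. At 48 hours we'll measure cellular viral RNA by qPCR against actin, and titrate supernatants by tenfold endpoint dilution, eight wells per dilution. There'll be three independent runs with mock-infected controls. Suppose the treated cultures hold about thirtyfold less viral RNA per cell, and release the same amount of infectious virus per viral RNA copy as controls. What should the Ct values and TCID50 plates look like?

Let's put both readouts on their own scales. With efficient PCR, thirtyfold is log2(30), or about 4.9 cycles. If infectious output per viral RNA copy is unchanged and cell numbers are similar, we also get thirtyfold less infectious virus, or about 1.5 log10.

Could 4-octyl-itaconate lower the yield simply by killing cells? To explain thirtyfold through cell loss, we would need to lose about 97% of the monolayer, which would be obvious and is unlikely at this commonly tolerated dose. Our RNA difference is also already per cell. Even a twofold difference in cell number would move the titre by only 0.3 log10, and the treated mock wells and their actin Ct values would reveal it.

We might also wonder about drug carrying over and protecting the titration cells. But we wash after infection, and the endpoint wells dilute any remainder by several more orders of magnitude. Even the full 125 µM would fall to 0.125 µM at a thousandfold dilution, so the endpoint should be unaffected.

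So we expect the viral Ct to rise by about five cycles with actin roughly unchanged, giving a ΔΔCt near +4.9. For illustration, a control viral Ct of 15 would become about 20. If virus damages the control monolayers, their actin may come up somewhat later, so we compare normalised values.

On the plates, we expect cytopathic effect to run out one to two tenfold dilutions sooner. If controls gave 8, 8, 8, 4 and 0 positive wells from 10⁻³ through 10⁻⁷, treated samples might give 8, 7, 1, 0 and 0. That is about twelve fewer positive wells and a TCID50 roughly 1.5 log10 lower, with the least diluted wells still fully positive in both groups.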